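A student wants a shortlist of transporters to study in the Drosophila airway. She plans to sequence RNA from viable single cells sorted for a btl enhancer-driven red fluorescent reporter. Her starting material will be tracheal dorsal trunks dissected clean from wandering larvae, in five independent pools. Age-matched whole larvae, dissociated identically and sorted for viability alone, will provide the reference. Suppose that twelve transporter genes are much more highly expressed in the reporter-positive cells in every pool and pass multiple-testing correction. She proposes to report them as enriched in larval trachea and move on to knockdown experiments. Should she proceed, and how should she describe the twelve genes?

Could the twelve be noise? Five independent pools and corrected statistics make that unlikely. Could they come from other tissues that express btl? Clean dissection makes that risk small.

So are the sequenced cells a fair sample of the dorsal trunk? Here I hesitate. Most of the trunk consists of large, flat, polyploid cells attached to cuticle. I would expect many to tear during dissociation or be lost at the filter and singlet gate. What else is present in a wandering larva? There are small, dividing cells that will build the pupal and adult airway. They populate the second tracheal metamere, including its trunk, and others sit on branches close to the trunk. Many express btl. Would recovering more of those cells undermine her claim? No, because they too belong to the larval trachea. She isn't saying that every trunk cell expresses these transporters, or that she has found them all. Uneven recovery may cost her some candidates, which a shortlist can tolerate.

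What does her claim need, then? It needs the red cells to come from the airway. If she were sorting whole embryos, the reporter alone would have to guarantee that, and btl is active in too many other places to do so. She starts from trunks dissected clean, so those other tissues never reach the sorter. Anatomy and fluorescence already give her two separate selections, and another driver or label would add little.

Is the comparison fair? The reference larvae are the same age and go through the same dissociation and viability sort, so much of the handling response should cancel. Their own tracheal cells would slightly shrink the enrichment. Large differences in all five pools, surviving correction, are good grounds for choosing genes to test.

She should proceed. I would describe the twelve as transporter genes enriched in larval trachea, specifically the dorsal trunk, relative to whole larvae, with the dissection and sorting stated in the methods. The knockdowns can then show which of them the airway needs.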